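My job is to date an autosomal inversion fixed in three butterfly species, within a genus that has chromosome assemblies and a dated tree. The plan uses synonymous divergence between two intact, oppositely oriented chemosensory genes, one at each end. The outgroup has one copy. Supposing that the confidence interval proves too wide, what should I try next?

Before chasing precision, I notice that I am assuming two changes happened together. More data on the earlier of two events only makes a wrong date for the later one more convincing.

These genes record their duplication. In flies, inversions break between existing tandem copies too often to dismiss, leaving this very arrangement even when the outgroup has one copy. I suspect that butterflies could do likewise, so adding introns might just tighten an overestimate.

Instead I will bracket the inversion between the three carriers' common ancestor and their split from the nearest uninverted species. I will check that species for adjacent copies, and align both breakpoints for the shared intergenic sequence and gene fragments typical of staggered breaks. Copy divergence, at a butterfly rate, stays an approximate ceiling unless it fits the bracket and that structure appears.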